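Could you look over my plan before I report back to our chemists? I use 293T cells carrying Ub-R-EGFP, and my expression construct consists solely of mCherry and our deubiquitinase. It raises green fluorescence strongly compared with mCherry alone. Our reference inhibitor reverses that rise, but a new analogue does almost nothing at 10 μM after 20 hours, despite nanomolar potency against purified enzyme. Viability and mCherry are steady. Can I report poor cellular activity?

Yes, you can. Potent inhibitors can look falsely inactive when a high-affinity nanobody holds the enzyme on the reporter and stabilizes it without catalysis. Your construct has no reporter-binding tether, so there is none to weaken, and your reference inhibitor shows that the signal responds.

Run your usual replicate dilution series beside the reference, and express EGFP relative to untreated cells. If the curve stays flat, report a cellular IC50 above 10 μM in this assay. Cellular potency can lag far behind biochemical potency, so ask the chemists to examine permeability, efflux and stability.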